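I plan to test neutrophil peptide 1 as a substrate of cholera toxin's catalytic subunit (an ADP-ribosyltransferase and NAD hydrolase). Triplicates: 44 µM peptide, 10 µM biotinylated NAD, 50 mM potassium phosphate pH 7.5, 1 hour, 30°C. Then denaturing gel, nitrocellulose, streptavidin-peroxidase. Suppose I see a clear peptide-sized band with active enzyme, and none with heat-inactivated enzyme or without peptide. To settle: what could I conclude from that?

I could conclude that neutrophil peptide 1 is an in vitro substrate for ADP-ribosylation by the catalytic subunit.

The heat-inactivated control shows that labelling needs active enzyme, and the no-peptide control shows that the band is not an enzyme fragment or a reagent artefact. Survival through a denaturing gel supports covalent attachment.

Could the enzyme merely be hydrolysing NAD, with free biotinylated ADP-ribose then reacting chemically with the peptide? That would also require active enzyme, but such glycation is slow and is usually driven with far higher ADP-ribose concentrations or longer incubations. Here even complete hydrolysis would supply only 10 µM, for at most an hour at 30°C and pH 7.5. The peptide also has no lysines, the usual glycation targets, while its four arginines suit this arginine-specific transferase. Chemical labelling should be a trace at most and is an implausible source of a clear band.

The result would support direct transfer, probably to arginine. Identifying the residue and the fraction modified would take mass spectrometry.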